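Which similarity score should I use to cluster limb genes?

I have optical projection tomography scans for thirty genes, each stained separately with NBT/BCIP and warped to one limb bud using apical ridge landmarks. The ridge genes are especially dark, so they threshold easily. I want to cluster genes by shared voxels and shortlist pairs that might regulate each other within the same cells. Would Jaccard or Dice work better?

Either score would inherit false pairs. Dark stain conceals the ridge's autofluorescence during registration, and its signal spreads into the underlying mesenchyme instead of shifting outward to leave a gap. Ridge genes then cluster with their mesenchymal neighbours.

Remap the ridge genes using a peroxidase-linked antibody and fluorescent tyramide, leaving out glutaraldehyde. The benefit is unquantified, so measure how deeply known ridge-only and mesenchyme-only markers still overlap, and exclude that unresolved band from scoring. Even then, warped voxels cannot reliably distinguish adjoining layers, so verify shortlisted pairs by double labelling.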